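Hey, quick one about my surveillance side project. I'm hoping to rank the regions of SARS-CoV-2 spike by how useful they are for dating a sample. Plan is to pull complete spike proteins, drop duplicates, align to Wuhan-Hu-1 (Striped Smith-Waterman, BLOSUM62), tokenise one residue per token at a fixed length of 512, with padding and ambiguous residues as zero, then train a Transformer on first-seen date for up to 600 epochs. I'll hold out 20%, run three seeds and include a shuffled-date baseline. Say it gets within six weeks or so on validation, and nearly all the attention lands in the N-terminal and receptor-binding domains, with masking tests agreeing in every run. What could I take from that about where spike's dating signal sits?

Let's draw spike to scale. It has 1,273 residues, with the N-terminal domain at roughly 14–305 and the receptor-binding domain at 319–541. At one residue per token, 512 tokens cover only 40% of it. With ordinary truncation, we lose the end of the receptor-binding domain, position 614, the furin site and all of S2.

Attention and masking can only respond to what goes in, and those two domains make up about 95% of that input. If the best dating signal lay elsewhere, we would still see this pattern in every seed. Six-week accuracy could also survive, because mutations travel together in lineages and the first 512 residues identify those well. Shuffling dates wouldn't expose the omission.

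Could alignment and padding mislead us too? Dropped insertions or clipped ends could lose some information, and zeros could carry date-linked sequencing dropouts. But complete spikes align closely and leave essentially nothing to pad at this length, so those effects are small beside losing 761 residues.

We could conclude that the first 512 residues suffice to date these sequences to about six weeks, but we couldn't rank regions across spike. Informative changes such as D614G, P681H/R and N969K were never seen. Let's raise the length to cover the full alignment, around 1,300 positions, confirm that the tokenised input reaches the C-terminus, and retrain. Then we can compare models trained on each region alone and with each region omitted, since masking can undervalue redundant signal.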